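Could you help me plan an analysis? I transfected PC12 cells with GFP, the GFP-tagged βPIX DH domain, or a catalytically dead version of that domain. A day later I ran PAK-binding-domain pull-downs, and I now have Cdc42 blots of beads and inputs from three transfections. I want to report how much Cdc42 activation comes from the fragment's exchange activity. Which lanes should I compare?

Most people would first divide wild type by the dead mutant, but that hides anything both fragments do. Active non-muscle myosin II inhibits Dbl-family exchange factors (GEFs) by binding their DH domains. Your mutant can compete for myosin and raise Cdc42-GTP, apparently by freeing endogenous GEFs.

Use GFP as the baseline. Divide pulled-down by total Cdc42 in each sample, then divide by the same ratio for GFP. Similar increases with equally expressed fragments suggest a noncatalytic mechanism. Only an excess of wild type over mutant points to catalysis.

Results differ between labs, so test for displacement yourself:

1. Immunoprecipitate endogenous βPIX with an antibody that binds outside the DH domain. Look for less myosin IIB per unit of βPIX with both fragments.
2. Release GEFs independently with 50 µM blebbistatin for 30–60 minutes, measuring Cdc42 and Rac1.
3. Check whether displacement survives dominant negative PAK1, since active Cdc42 can itself break the complex.

Match nerve growth factor exposure and harvest times throughout, because that factor also briefly releases βPIX.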